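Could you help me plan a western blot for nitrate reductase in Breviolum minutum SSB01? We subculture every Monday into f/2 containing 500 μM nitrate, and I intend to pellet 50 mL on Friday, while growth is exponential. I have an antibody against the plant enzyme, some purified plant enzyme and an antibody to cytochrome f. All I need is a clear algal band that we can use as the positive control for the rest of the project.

Allow four extra days to starve and refeed the cells. SSB01 on weekly nitrate transfers gives faint, erratic or absent nitrate reductase (NR) bands even in exponential growth. Your Friday pellet could leave an empty lane while the blot works and the cells assimilate nitrate.

1. On Friday, wash the cells into nitrogen-free f/2 and leave them for four days.
2. On Tuesday morning, add 500 μM nitrate as the only nitrogen source. Swapping half for ammonium leaves NR close to its uninduced level.
3. Illuminate at 150 μmol photons per square metre per second, since darkness weakens the signal.
4. Collect pellets at three and six hours, straight from the nitrate medium. Without nitrate, the band is gone within six hours.
5. Load equal protein beside your purified enzyme, and probe for NR and cytochrome f.

This gives a reproducible band near 110 kDa in your strain, though it has not been compared directly with giving unstarved cells fresh nitrate. Troubleshoot the assay if the purified enzyme or cytochrome f fails to appear. Otherwise, use the induced extract with the clearer band as the project's control.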